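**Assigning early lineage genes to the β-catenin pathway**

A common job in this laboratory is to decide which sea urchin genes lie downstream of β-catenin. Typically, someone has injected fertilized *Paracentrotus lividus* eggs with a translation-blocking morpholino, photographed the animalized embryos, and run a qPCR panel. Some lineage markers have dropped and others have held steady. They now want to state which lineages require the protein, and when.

1. **Inject unfertilized eggs.** This step matters most. Fertilization sets off β-catenin synthesis, and morpholinos cannot clear finished protein. Some 20 minutes of production activates skeletogenic genes at roughly control levels, so zygote injection can conceal their dependence.

2. **Block siblings later.** Load eggs with morpholino annealed to a complementary photocleavable oligonucleotide. Free it with 365 nm light before fertilization, 20 minutes afterward, or at intervals through blastula stages. This shows how long production must continue.

3. **Validate the release.** Illumination before fertilization should match plain morpholino and silence a target-site reporter. Keep illuminated uninjected embryos to detect light damage, and unilluminated injected embryos to detect leakage. A sizable minority of the latter may gastrulate late.

4. **Collect at about 10 and 15 hours.** Late blastulae report activation, and mesenchyme blastulae report maintenance. Appearance cannot substitute, because egg and 20-minute blocks both animalize embryos.

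5. **Assay several lineages.** With the 20-minute block, expect *alx1*, *tbr* and *sm50* within twofold of controls. A greater than twofold drop in *foxA* and *gcm* confirms that the morpholino is active, since endoderm and non-skeletogenic mesoderm need hours of production.

6. **Stain by in situ hybridization.** Bulk measurements miss patterning faults. The 20-minute block should leave fewer *tbr* cells, scattered within the epithelium. About four hours of translation allows normal pattern and ingression.

7. **Classify each gene.** Loss confined to the earliest block means dependence satisfied by brief synthesis. Steady expression under a later block alone settles nothing. The earliest release that permits normal expression gives an upper bound on the production time required.

8. **State the limits.** These timings are lightly replicated and could hide modest reductions. They come from photorelease, so verify them for direct injection, other temperatures or other species. They describe synthesis, which nuclear activity may outlast, and do not apply to reagents that trap or degrade existing protein.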